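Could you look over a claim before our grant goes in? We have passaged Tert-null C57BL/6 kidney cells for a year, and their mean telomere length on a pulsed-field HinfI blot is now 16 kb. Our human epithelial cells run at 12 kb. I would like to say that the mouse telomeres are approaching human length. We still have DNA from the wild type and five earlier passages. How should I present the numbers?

Your 16 kb comes from cutting mouse DNA with HinfI, which leaves roughly 10–15 kb of subtelomere attached. Human fragments retain only a few kilobases, so your mouse repeats may already be the shorter ones. That could reverse your claim, so correct the numbers first.

Digest the wild type and every passage, quantify fluorometrically afterward, and load equal amounts on one pulsed-field gel. Run the shorter samples on a constant-field 0.7% gel too, since pulsed fields can miss fragments below about 5 kb.

Denature, hybridize with a telomeric probe, and record background-subtracted intensity ODᵢ at each length Lᵢ. For each lane, calculate I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ). Fit M = S + kI within each gel. The intercept S estimates the average subtelomere. Check that the fits are linear and agree, because uneven loading or interstitial repeats can distort them.

Present M − S, its uncertainty and the raw mean, alongside human lengths corrected with their own offset. If S comes out close to 16 kb, the remainder will be unreliable, and I would measure the tracts by nanopore sequencing.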